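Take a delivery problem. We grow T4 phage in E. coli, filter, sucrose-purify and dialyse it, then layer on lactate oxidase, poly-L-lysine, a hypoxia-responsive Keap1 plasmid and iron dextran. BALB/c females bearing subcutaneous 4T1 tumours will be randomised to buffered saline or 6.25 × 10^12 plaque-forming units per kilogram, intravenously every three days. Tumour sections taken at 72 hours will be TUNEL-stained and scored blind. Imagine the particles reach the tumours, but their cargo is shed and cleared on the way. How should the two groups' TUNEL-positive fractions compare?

We expect killing to depend on the cargo: lactate oxidase generates hydrogen peroxide, iron converts it into damaging radicals, and Keap1 weakens Nrf2-driven antioxidant defences. If these are cleared in transit, the tumour receives essentially bare phage.

Could the phage itself kill tumour cells? We are giving roughly 1.25 × 10^11 infectious particles to a 20 g mouse, which sounds enormous but amounts to only tens of micrograms, much of it removed by the liver and spleen. T4 needs bacterial receptors and machinery, so it cannot replicate in or lyse 4T1 cells, even if they take it up. Phage and residual endotoxin may provoke brief inflammation, but a single dose of purified material is unlikely to add much death by 72 hours. Both groups will also contain the spontaneous apoptosis and patchy necrosis usual in 4T1 tumours, so neither will score zero.

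We therefore expect similar TUNEL-positive fractions, with the treated tumours staying near the saline background.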